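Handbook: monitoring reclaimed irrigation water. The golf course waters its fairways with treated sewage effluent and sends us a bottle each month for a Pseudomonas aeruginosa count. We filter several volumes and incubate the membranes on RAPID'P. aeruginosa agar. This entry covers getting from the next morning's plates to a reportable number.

Counting only blue-green colonies misses most effluent P. aeruginosa and mostly counts other organisms.

1. Pick blue, green and brown colonies, including mixed shades, because most true ones are brown-tinged.
2. Restreak them directly on the same agar at 41.5 °C for 21 ± 3 hours, because some impostors grow only on the membrane.
3. Count those regrowing in these colours. Roughly a quarter of picks fail, while almost all P. aeruginosa regrow, making this a cheap confirmation.
4. Check early batches by MALDI-TOF, since the evidence is limited and some impostors persist.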